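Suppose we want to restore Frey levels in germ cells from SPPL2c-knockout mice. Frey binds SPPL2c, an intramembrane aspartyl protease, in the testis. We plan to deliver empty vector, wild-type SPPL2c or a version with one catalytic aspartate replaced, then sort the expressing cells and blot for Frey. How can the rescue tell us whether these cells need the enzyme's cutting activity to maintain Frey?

Start from what produces the Frey band. A construct can contribute through cleavage, binding or both. Wild type supplies both, and empty vector supplies neither.

Replacing either aspartate removes cleavage and also weakens Frey binding. The aspartates may hold Frey in the catalytic center, away from degradation, or their replacement may distort a binding surface elsewhere. With two inputs changed together, failed rescue cannot identify which mattered.

We therefore need an inactive construct with both aspartates intact. A mutant of the PAL motif in transmembrane segment nine fits. It still raises Frey under overexpression, though germ cells might respond differently.

The design follows. Deliver all four constructs in replicate, match protease levels, and blot a known substrate beside Frey to verify inactivity. Provided wild type rescues, rescue by either inactive mutant means that cleavage is dispensable. If neither rescues, lost binding remains a competing explanation, so favor proteolysis only after co-immunoprecipitation shows that they still bind Frey. We will build the rescue with the PAL mutant as its fourth arm.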